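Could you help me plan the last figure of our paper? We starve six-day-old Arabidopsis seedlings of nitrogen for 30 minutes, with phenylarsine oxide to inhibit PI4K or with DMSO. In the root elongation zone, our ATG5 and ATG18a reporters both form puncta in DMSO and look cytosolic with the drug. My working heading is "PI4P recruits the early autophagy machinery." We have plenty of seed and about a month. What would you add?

Fractionate identically treated roots, and measure early-protein membrane association and ATG8 lipidation before choosing that heading. A punctum appears only when enough molecules cluster to outshine their surroundings. Your reporters could be accumulating on many tiny, stalled membranes and give the very same pictures.

1. Prepare fed, starved plus DMSO, and starved plus drug samples, keeping your imaging lines, dose and timing.
2. Grind the roots in cold sucrose buffer without detergent. Clear twice at 1,600 × g for 15 minutes, keep an aliquot as total lysate, and spin the remainder at 137,000 × g for 20 minutes.
3. Probe lysate, supernatant and pellet for ATG12–ATG5, ATG18a and ATG4. The lysate will expose changes in abundance or conjugation.
4. Confirm that PIP2;7 is in the pellet and UGPase in the supernatant. Within each experiment, calculate (target/PIP2;7 in the drug pellet) ÷ (target/PIP2;7 in the DMSO pellet).
5. Separate ATG8 from ATG8–PE on a 13% gel containing 6 M urea, beside an atg5 null extract, which lacks the lipidated band. Keep your early harvest, since turnover later lowers ATG8–PE. A time course with and without concanamycin A helps distinguish production from degradation.

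Ratios well below one with stable totals would support impaired recruitment or retention. Ratios near or above one with reduced ATG8–PE would change your heading, because the block probably follows binding and lies at or before lipidation. If ATG8–PE also holds up, suspect an assembly defect. Lipidation does not prove normal initiation, as Arabidopsis manages it without ATG13 or ATG9.

A crude pellet cannot demonstrate stalled phagophores, so test aggregation by flotation and location by immunoelectron microscopy. Phenylarsine oxide also has other targets, and evidence from it alone is thin. Check viability, verify PI4P depletion with a reporter, and repeat the fractionation in a kinase knockdown.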